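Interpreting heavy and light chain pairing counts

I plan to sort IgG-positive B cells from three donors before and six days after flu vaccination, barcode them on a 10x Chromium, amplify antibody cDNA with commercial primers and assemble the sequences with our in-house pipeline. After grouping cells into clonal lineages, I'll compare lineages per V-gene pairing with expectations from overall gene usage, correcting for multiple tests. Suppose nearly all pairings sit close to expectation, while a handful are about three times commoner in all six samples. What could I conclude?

The obvious reading is that heavy and light V genes pair largely at random, with a few favoured combinations. Could the shared method manufacture those exceptions? It would have to favour specific pairs. Primer bias or misassignment of an individual gene shifts its overall usage, which your expectation already includes. Doublets and ambient RNA mostly scramble partners, weakening associations, while counting lineages prevents expanded clones or PCR duplicates from inflating them. None readily produces a selective threefold excess. Provided those pairings pass your corrected tests, the biological reading holds: pairing is mostly independent, with a few reproducible preferences in these donors' IgG repertoires that were present before vaccination.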